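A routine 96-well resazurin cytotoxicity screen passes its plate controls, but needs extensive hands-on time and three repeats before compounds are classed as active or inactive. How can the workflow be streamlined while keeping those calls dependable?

Stop repeating every compound three times. Screen once, then retest only the actives and borderline results, since clear inactives usually account for most of the work.

Check this against your existing data first by comparing each first run with its final call. Set a retest threshold that catches nearly all the eventual actives. If active means 50% inhibition, for example, you might retest everything above 30%, in duplicate on another day, reserving a third run for disagreements. Include about 5% of the inactives to monitor misses.

If first runs predict poorly, look for edge effects, uneven seeding and compound precipitation, all of which can escape plate controls. Plate heat maps expose positional problems, while a reference compound near its IC50 reveals drift between days. Keep requiring a Z′ of at least 0.5.

To cut handling, prepare single-use compound plates, seed with a dispenser or electronic multichannel, and add resazurin directly at a tenth of the well volume, without washing. Read at one fixed time in the linear range, usually two to four hours, and have a script generate the calls and retest list. Thaw-and-plate cells help if culture is the bottleneck, while 384-well plates mainly pay off with automated dispensing.

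Confirm the final hits with a dose response using ATP or cell counts, because repeating resazurin will simply reproduce any dye interference. Repeats can also keep missing a compound if higher activity per cell hides a fall in cell number. To see whether that happens in your screen, follow the resazurin read with counts or sulforhodamine B protein staining (for adherent cells) in the same wells, for the sampled inactives and any you expected to work.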